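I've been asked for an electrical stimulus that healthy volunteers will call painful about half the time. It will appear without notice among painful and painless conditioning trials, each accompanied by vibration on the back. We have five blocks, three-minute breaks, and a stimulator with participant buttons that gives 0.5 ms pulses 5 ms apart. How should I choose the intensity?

The short breaks favour the buttons, but then I'd be carrying a voluntary setting into an involuntary test. Control and foreknowledge probably blunt pain, while recent pain may sharpen it, and I can't tell which matters most. Either way, my volunteers would pick a current that is borderline in the break and too strong in the block, and I'd lose the ambiguity.

The gap can be large enough that a five-pulse setting below threshold still hurts about three quarters of the time when cut to three pulses. So I'll treat the following as a starting point. With a neutral vibration running, volunteers will set five pulses to −5 or lower, on a −50 to +50 scale with threshold at zero. I'll use one pulse for painless trials, seven for painful ones and at most three for tests. Then I'll pilot real blocks, seeking 50% painful across cues, and try the unproven step of two pulses if I overshoot. I'll recalibrate in each break, but won't read rising currents as habituation without checking whether ratings are rising too.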